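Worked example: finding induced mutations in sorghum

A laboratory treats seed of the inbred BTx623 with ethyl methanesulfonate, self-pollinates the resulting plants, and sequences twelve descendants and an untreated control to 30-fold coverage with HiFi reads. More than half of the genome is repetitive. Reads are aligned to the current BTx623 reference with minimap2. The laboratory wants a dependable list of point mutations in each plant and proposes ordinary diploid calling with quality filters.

Repetitive plant genomes become troublesome when the sample contains substantial sequence that the reference does not. Reads from that sequence are forced onto related repeats, where they can earn high mapping quality and generate false variants. Here, however, the mutants descend from the reference line, and the treatment mainly causes single-base substitutions. Essentially every read has a proper place to align. The proposed workflow is appropriate, and there is no reason to simulate reads and sort them by origin.

Keep the minimap2 alignments and use mapping quality in the normal way to exclude ambiguous placements. Run GATK HaplotypeCaller with ploidy set to two. Discard calls whose quality by depth is below 2, raising that threshold to 5 for single-base indels. Subtract variants also present in the untreated control, since these represent seed-stock differences, reference errors or recurring artifacts.

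Most remaining substitutions should be G-to-A or C-to-T changes, as expected for this mutagen. Annotate them, and confirm any that will be used in crosses with an independent assay.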